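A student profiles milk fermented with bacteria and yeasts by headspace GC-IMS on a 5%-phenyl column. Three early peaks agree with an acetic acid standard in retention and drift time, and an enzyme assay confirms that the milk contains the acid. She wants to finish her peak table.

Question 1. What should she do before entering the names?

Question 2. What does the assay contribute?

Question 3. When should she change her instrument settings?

Answer 1. She should run acetic acid, ethyl acetate, diacetyl and ethanol separately. On some setups, ethyl acetate imitates two of the acid's peaks and diacetyl a third, so matching both coordinates is insufficient. Ethanol adds a long interfering tail. Other setups resolve the acid from both aroma compounds, and because laboratories differ, she must check her own.

Answer 2. It establishes presence only. IMS can miss the acid in fermented milk even at around 700 mg/L. She should measure a similar product with little yeast activity and at least as much assayed acid, or spike her milk at matched pH. If the peaks fail to appear or grow, the acid is an unlikely source. She then tentatively relabels only those matching her ethyl acetate or diacetyl standards and reports the acid from the assay.

Answer 3. If diacetyl overlaps the acid, she can try a drift tube near 120 °C, hardware permitting, or a polar column. She should then repeat the standards and confirm separation in an ethanol-rich sample, checking ethyl acetate separately.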